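A microbiologist would naturally expect each infectious Anaplasma bacterium to leave one countable compartment in a cell the next day. However, compartments start emptying before then, so the count misses some original infections and includes some secondary ones.

Stem cell screens also suffer from delay. Cells carrying potent differentiation factors respond within a day and are then outgrown, so late harvests lose strong hits. Both methods count things that don't wait to be counted.

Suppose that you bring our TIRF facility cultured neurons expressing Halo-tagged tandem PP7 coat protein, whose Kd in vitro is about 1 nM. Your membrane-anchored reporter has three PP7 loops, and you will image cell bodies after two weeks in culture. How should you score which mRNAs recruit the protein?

Here too, the thing being counted may be short-lived, and absence at inspection needn't mean that it was never there. A bound protein is your compartment or responding cell. If it leaves quickly, sparse images or a demand for prolonged binding will reject working reporters.

In U2OS cells, PP7 visits average about 3.6 s and recur, so you can catch them by watching rather than by starting earlier. Neurons need checking. Pilot a one-loop reporter with about 1 nM ligand and 0.3 s frame intervals. If visits are similar, use about 100 nM ligand, image every 2 s for five minutes, and count mRNAs that colocalise for at least 8 s once. Include a loopless control, which should score near zero.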